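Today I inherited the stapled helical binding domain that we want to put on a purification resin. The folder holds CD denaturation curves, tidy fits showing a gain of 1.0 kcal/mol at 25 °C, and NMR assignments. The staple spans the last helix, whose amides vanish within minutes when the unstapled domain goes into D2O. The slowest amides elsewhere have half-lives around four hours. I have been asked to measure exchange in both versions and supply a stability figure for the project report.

Before predicting any rates, I have to place the staple relative to the core. Its helix exchanges in minutes while other sites last hours. Unless intrinsic rates explain that gap, we have stapled a labile segment.

That changes my expectation. Plugging the CD gain into exp(ΔΔG/RT) gives roughly fivefold slowing, or a half-life around twenty hours. But CD sees all the helices, and a local transition can blend with global unfolding without spoiling the fit. The core may open nearly as often as before. I will treat twenty hours as the likely upper end and prepare for something closer to four or five.

Both samples therefore get the same time points, packed between one and twelve hours. I need rates good to about 5% to distinguish a difference of 30% or so. Extra spectra at one, two and three days will cover me if the effect is large.

The bigger changes may be beside the staple, though not necessarily at every amide. I will start with rapid one-dimensional spectra, then switch to a two-dimensional series for the slow sites.

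I also need the same buffer, pH and temperature as the titrations, plus a dilution series to check for association. I would be wary of using co-solvent to break up dimers, because it could mask local protection differences.

For each site I will calculate PF = k_intrinsic/k_observed. If exchange is EX2, then ΔΔG = RT ln(PF_stapled/PF_unstapled). Only the most protected core amides go into the global figure, and the rest get their own table.

Should that figure fall well short of CD, I will look for narrower amide lines, more helical shifts and slower protease digestion. A locally sturdier helix could still be valuable on a resin. The evidence behind my expectation is slim, so the measured rates will decide what I report.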